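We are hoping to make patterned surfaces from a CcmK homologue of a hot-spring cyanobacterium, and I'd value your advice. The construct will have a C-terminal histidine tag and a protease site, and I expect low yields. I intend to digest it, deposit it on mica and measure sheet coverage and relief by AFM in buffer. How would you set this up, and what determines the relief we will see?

Save most of it undigested. In Synechocystis CcmK1, a cationic C-terminal tag gives dished mosaics, while cleaved protein demands magnesium and about eightfold more material and lies flat. Your homologue may or may not follow suit.

Confirm that it is soluble and intact, then try 50–100 ng in 2 μL of magnesium-free 10 mM phosphate, 300 mM NaCl, pH 6.5. Adsorb for 15–30 minutes and scan unfixed.

As for the cause, the tag helps attach CcmK1 to negatively charged mica, but its role in curvature is unsettled. It might let a curved sheet escape flattening by direct adhesion, or help bend a flat one. The two recipes also differ in magnesium and load.

Compare both forms in the same buffer at 60 and 500 ng, with and without 5 mM MgCl₂. Report both if matched samples differ in shape, and report any dependence on load or magnesium. This won't reveal the mechanism or native shape, but your first step is the same under either explanation. Begin with tagged protein.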